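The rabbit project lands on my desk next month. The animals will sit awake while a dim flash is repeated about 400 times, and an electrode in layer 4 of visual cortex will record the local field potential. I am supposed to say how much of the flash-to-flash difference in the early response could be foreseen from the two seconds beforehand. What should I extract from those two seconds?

My reflex is prestimulus voltage plus 1–5 Hz power divided by 1–50 Hz power. In awake mouse barrel cortex, though, that band understates predictability, and tuning its upper limit per recording raises held-out variance explained by about half. Whether rabbit visual cortex benefits is unsettled. I'll reserve 30% of trials and cross-validate upper limits from 5 to 40 Hz on the rest, keeping the voltage predictor throughout. Then I'll score 1–5 Hz, fixed 1–27 Hz and the tuned band on those same reserved trials, and keep the simplest that matches the best score.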